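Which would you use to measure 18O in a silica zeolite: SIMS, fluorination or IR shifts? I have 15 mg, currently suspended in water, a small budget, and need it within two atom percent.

I'd use SIMS, provided you can buy an hour or two at a shared facility. It needs well under a milligram and should comfortably meet two atom percent.

First get the powder out of the water, because even hydrophobic silica zeolites exchange framework oxygen within hours at room temperature. Centrifuge it, keep the liquid, and dry the solid under vacuum without heating. Days in ordinary water can remove tenths of the label, depending on framework and stirring. Unless that water matches the label, your result may already differ from the original enrichment, so note how long it was wet and measure any powder that stayed dry too. Don't calcine it.

Press a little into indium foil, pump it down overnight to remove pore water, and ask for negative ions with charge compensation. Sputter until the oxygen isotope ratio is steady, then average five to ten spots. Run unlabelled zeolite alongside, which should read 0.2%. On a time-of-flight instrument, check that the oxygen-16 peak isn't saturating, as that inflates the apparent enrichment.

Laser fluorination is better if you need an accurate bulk value, and takes about 1 to 2 mg per run. Ask first, because many laboratories refuse enriched material or require dilution with ordinary silica.

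IR is nearly free, but full substitution moves the main stretch by only about 40 wavenumbers, so your tolerance is less than one wavenumber on a broad band. I'd use it only for screening, unless you have calibrated standards of the same zeolite.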